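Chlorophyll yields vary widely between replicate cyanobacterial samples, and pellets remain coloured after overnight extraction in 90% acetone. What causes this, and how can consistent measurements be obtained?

The coloured pellets point to incomplete extraction. Acetone penetrates many cyanobacteria poorly, so each replicate releases a different fraction of its chlorophyll. Switching to 100% methanol usually fixes this.

Pellet 1 mL of well-mixed culture at about 15,000 g for seven minutes and remove all the supernatant. Resuspend fully in 1 mL of cold methanol, leave for 30 to 60 minutes at 4°C in darkness, and spin again. Read against methanol in a 1 cm cuvette. Chlorophyll a in the extract, in µg/mL, is 12.9447 × (A665 − A720).

Check completeness by extracting the pellet again, which should yield less than about 5% more. A blue, purple or pink pellet is fine because phycobiliproteins stay behind, but a green one still holds chlorophyll. For resistant strains, or if you must use acetone, bead beat with 0.1 mm beads in three or four 30-second bursts, cooling between them, and use the equation for your solvent.

If extraction is complete but replicates still vary, suspect clumpy samples or cells lost with the supernatant. Homogenise before sampling or collect on GF/F filters. Keep extracts capped and dark, and read them the same day, since chlorophyll degrades in methanol.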